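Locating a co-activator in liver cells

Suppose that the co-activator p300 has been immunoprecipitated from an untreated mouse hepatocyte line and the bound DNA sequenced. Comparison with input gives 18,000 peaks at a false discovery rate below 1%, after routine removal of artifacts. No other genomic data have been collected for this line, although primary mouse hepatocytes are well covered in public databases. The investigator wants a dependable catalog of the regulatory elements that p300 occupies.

Accepting all 18,000 peaks would probably overstate the number of enhancers. Despite the strict threshold, a quarter or more may fall outside open chromatin. For a protein like p300, such calls are mostly distal and are seldom confirmed by ChIP-qPCR.

Download DNase-sensitive regions for primary hepatocytes, since a closely related cell type will serve. Reduce each peak to its strongest window of about 250 bp, and admit it to the catalog only if that window directly overlaps a sensitive region. Store the remainder separately, as some real sites will be among them.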